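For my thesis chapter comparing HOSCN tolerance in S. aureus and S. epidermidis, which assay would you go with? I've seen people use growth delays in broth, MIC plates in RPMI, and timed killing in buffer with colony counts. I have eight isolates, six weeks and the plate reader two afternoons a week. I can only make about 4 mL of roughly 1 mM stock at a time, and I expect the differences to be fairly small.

I'd use growth delays, because a continuous readout picks up small differences that twofold MIC steps and noisy colony counts miss.

Use one batch of LB, with exponential cells at OD 0.1. Although RPMI is low in thiols, S. aureus can need considerably more HOSCN to stall in it, which your dilute stock may not deliver. That may not hold for every isolate or for S. epidermidis, so confirm that both species pause in your pilot. Try 0, 50, 100 and 200 µM freshly assayed HOSCN in 200 µL wells. Eight isolates in triplicate fill one plate and need about 1.7 mL of stock. Read medium blanks beforehand, then read every five minutes, overnight if allowed.

Spend one week piloting and three collecting six independent runs. Express delays relative to each isolate's untreated doubling time too, since growth rates will differ.

Keep the last fortnight for timed killing of the extremes if you want to claim survival differences. MICs are worthwhile only if the gaps prove large.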